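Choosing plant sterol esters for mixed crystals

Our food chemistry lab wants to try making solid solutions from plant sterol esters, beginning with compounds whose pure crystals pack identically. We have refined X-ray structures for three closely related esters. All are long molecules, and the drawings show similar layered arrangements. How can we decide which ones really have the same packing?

Above all, check that any match covers the whole crystal: require an XPac match containing every molecule, together with a complete Mercury overlay of 20 to 30 molecules reaching past one bilayer. Either program's headline result can flatter your esters. XPac can declare 3-D similarity after pairing just one molecule in two, and Mercury's default group of 15 can be confined to a bilayer that the crystals stack in different ways.

Begin in XPac with equivalent atoms of the sterol core and the standard tolerances. Examine the shared arrangement, which it calls a construct, to see whether intervening molecules have been dropped. The dissimilarity index, x, says nothing about those.

Move to Crystal Packing Similarity in Mercury and enable molecular differences. Try distance and angle tolerances of 20% and 20° first. Given the length of your esters, use 30 molecules if you can, and no fewer than 20. No size is guaranteed to suffice, so view the layers edge-on and expand the cluster if it occupies only one bilayer. Examine marginal failures too, as they help you judge whether the tolerances fit these compounds.

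Write down how many molecules matched as well as the root-mean-square deviation, which is calculated from those alone. Then transform the unit cells to the same setting. If an axis is doubled, find out why.

When both tests succeed, report the pair as isostructural, stating that the 3-D construct includes all molecules and giving x, the N of N overlay, its deviation in ångströms, the atoms and the tolerances. If you have run only XPac, claim just a common 3-D construct. If the results conflict, say which layer or subset is conserved and how the remainder changes.

Finally, test all three pairs, however alike they are chemically. Two esters can each share a different layer with the third.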